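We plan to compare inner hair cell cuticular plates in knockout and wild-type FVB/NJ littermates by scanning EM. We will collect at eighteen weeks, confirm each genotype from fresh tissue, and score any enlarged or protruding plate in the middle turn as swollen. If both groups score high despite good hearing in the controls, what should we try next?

Most people would suspect mixed-up genotypes, but your confirmation at collection covers that.

Look instead at a scoring rule that accepts any protrusion without asking what lies under it. Such rules sweep in unrelated structures with similar contours. In bird histology, many small parasites filling a vessel can be recorded as a single giant one, because the vessel wall looks like its capsule.

Your extra positives are probably normal cells. Wild-type FVB/NJ plates can grow larger and develop a little knob by about four months without poor hearing, though this is documented in one colony and remains unexplained. Counting them raises the control score and could conceal a real knockout defect.

Keep the age-matched littermates, because younger controls could manufacture a difference. Rebuild your criteria around them, measuring apical area and noting knobs separately at a constant tilt. Next, cut radial sections of both genotypes for transmission EM. Control plates should be dense and uniform even where they bulge, apart from the normal gap at the former kinocilium site. Ask whether knockout plates are instead discontinuous or displaced to the cell margin, and compare the groups on that.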